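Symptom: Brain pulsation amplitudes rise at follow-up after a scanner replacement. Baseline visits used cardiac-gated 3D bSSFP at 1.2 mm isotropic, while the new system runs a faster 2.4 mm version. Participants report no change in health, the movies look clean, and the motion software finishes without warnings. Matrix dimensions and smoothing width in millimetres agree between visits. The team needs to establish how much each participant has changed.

Analysts normally subtract baseline from follow-up, trusting matched processing to make them comparable. That leaves acquired voxel size unmatched, and phase-based optical flow can overstate motion above approximately 1.8 mm. Because it works from intensity changes, partial volume need not damp its output. Fluctuations at tissue-fluid borders may count as displacement, and any error in voxels doubles in millimetres at 2.4 mm. Neither explanation has been tested.

The main remedy is to restore 1.2 mm acquisition. Interpolation cannot recover the missing detail, and the qualitative evidence justifies no conversion factor. To assess existing follow-ups, run both resolutions twice on one volunteer on the new scanner. Keep the visits separate if the resolution difference exceeds the repeat difference.

Then reprocess as follows.

1. Give all volumes the same padded matrix, updating voxel spacing if you pad in k-space.
2. Extract responses R, with amplitude A and phase φ, from each frame using a six-orientation complex steerable pyramid.
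3. Tile the heartbeat five times, and pass only harmonics one through four of the phase change Δφ.
4. Evaluate ∇φ = Im(conj(R)∇R)/A². Remove the carrier for numerical differentiation and reinstate its term analytically.
5. Solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the finest two levels and Gaussian window W. Multiply by voxel spacing to get millimetres.
6. Raise the window's σ from 6 mm until the map stops changing. Amplify levels and bands one at a time, discard incoherent ones, and lock the settings for both visits.
7. Mask motion larger than 1.5 voxels.

If the increase persists, look for altered heart rate or whole-image flicker. These displacements are only apparent, so verify them with DENSE or phase-contrast velocities integrated over time.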